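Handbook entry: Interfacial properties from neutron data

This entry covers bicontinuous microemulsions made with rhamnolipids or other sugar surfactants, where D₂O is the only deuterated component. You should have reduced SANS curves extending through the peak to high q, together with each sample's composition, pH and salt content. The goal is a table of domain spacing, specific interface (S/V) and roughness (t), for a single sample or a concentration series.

Routine tail fitting assumes one blurred boundary. Sugar headgroups probably add scattering that depresses t and inflates S/V, even in convincing fits. Steps 3, 5 and 7 matter most.

1. Fit the peak alone with the Teubner–Strey model. The period d and correlation length ξ are your safest results, although multiple scattering can reduce ξ.

2. Determine the incoherent background independently where possible, because a free background can hide excess intensity. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).

3. Plot q⁴exp(q²t²)I against q, which is level beyond the peak if the model holds. Vary background and t within reason. A surviving shoulder or rise means failure, so do not crop it away or count on multiple-scattering correction. Salt-free, deprotonated di-rhamnolipid may fail across the entire tail.

4. Compute Q = ∫q²I dq and S/V = πφ(1−φ)K/Q, where φ is oil volume over oil-plus-water volume. Handle Q consistently, because diffuseness corrections also move the answer.

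5. Compute a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous structures should give about 6–7, and values of 8 or more suggest inflation. Matching K/(2πΔρ²), where Δρ is the contrast, is no safeguard because K enters both estimates.

6. For a series, plot log d against log S/V and expect a slope of −1. Leave pronounced shoulders out of this fit, since those areas are unreliable. Salted or lower-pH controls aid diagnosis, but their areas differ and cannot stand in.

7. With a plateau, mark S/V and t as apparent, and never read small t as sharpness. Without one, withhold t and either omit S/V or flag it as probably too high. Always report d and ξ. You may add S/V ≈ 14φ(1−φ)/d, labelled model-dependent.

The headgroup mechanism is untested, the bias has not been checked against independently measured areas, and the shoulder is known only for di-rhamnolipid. Use contrast variation before assigning it a structure.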